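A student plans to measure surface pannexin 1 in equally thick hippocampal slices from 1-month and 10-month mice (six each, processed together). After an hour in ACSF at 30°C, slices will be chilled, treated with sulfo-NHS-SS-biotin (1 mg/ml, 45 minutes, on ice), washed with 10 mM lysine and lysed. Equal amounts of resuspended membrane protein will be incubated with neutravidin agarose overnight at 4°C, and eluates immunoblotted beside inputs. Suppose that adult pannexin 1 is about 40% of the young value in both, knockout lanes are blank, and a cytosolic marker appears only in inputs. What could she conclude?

The eluate signal depends on both the amount of surface pannexin 1 and how efficiently it is labelled and recovered. Older tissue could admit the reagent less readily, even at equal slice thickness. To create this result alone, however, adult recovery would have to be only 40% as efficient, and the inputs would then show no decline. Inputs do not depend on biotinylation, yet they fall just as far. A substantial labelling deficit would therefore require a coincidentally matching rise in the fraction at the surface, which is unlikely.

Eluates could also mirror inputs if reagent entered damaged cells and labelled the internal pool. That would require extensive leakage, which the absence of the cytosolic marker from eluates argues against. The blank knockout lanes establish the band's identity.

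She can conclude that total and surface pannexin 1, per unit membrane protein, are both about 60% lower in hippocampal slices at 10 months than at 1 month. The surface-to-total ratio is essentially unchanged, so the surface decline is explained by lower overall abundance, with no evidence of an additional change in trafficking. The measurement does not identify which cell types lose the protein or how channel activity changes.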